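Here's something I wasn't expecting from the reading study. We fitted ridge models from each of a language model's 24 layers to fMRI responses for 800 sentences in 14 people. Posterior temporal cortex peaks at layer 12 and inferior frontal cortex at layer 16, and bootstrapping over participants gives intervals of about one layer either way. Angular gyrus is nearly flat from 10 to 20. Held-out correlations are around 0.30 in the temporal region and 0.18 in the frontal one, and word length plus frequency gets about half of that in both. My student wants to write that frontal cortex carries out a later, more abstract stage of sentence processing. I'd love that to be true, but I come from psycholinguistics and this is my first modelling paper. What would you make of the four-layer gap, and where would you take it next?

The gap may well be real, but it supports a narrower claim: under ridge, frontal responses are best predicted by somewhat deeper layers. Depth does not establish abstraction, since layers also differ in context use and next-word prediction, and these fMRI fits say nothing about timing.

First, bootstrap the frontal minus temporal peak difference within participants, resampling sentences too. Plot the full curves, and test whether layer 16 beats 12 frontally while 12 beats 16 temporally. A crossover would be persuasive. Estimate noise ceilings from repeats or agreement between participants, since 0.18 versus 0.30 may just reflect signal quality. Report angular gyrus as having no clear preference.

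Bootstrapping cannot show whether the peaks depend on your method, so also run representational similarity analysis, which compares sentence-by-sentence dissimilarities in each layer and region. It doesn't reweight features as ridge does, so it may pick other layers. If each method agrees with itself across halves of your participants but they disagree with each other, report both and claim only what they share, which may just be that frontal is deeper.

Next, fit length, frequency and surprisal alongside each layer using banded ridge, and see whether the gap survives in the variance each layer adds. Half the correlation is only about a quarter of the explained variance, so there is plenty left to explain. Then repeat with a second language model.

Your psycholinguistics is what can test abstraction. Refit using features from scrambled sentences, content words alone, and paraphrases. If frontal prediction survives rewording better than temporal prediction, relative to each region's original score, but suffers when who did what to whom changes, your student has a case. "Later" would need MEG or intracranial recordings, so for this paper I'd write "a regional difference in preferred model depth."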